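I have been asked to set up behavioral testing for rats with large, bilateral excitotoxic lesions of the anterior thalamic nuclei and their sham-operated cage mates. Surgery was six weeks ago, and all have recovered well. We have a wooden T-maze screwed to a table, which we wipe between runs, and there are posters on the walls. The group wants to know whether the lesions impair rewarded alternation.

Could this maze hide a deficit? That is a risk with partial silencing, when a weakened rat may still alternate by recognizing the arm it just visited. There I would add a pretrained condition with the maze rotated unpredictably between sample and choice. These rats, though, have large permanent lesions, which usually impair even the standard task, and I only need to detect that impairment. The fixed maze will do. I will balance sample sides, match delays and handling, and compare percent correct between lesioned and sham rats.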